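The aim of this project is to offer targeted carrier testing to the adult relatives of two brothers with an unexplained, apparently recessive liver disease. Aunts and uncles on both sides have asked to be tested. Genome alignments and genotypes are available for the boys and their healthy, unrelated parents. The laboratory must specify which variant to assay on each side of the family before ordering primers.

Candidate targets will come from the brothers alone: all genes, including those without disease associations, containing at least two shared rare heterozygous coding or splice-region variants. Parental genotypes will then establish priority and phase. Making them an entry requirement would let one missed call remove the causal pair, and relatives could be falsely reassured by tests for an irrelevant one. Wherever neither parent has a call, especially near repeats, we will examine their reads for the allele, even under confident reference genotypes. Carrier assays will be chosen only after Sanger sequencing confirms each variant's parental origin and the evidence supports causality.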